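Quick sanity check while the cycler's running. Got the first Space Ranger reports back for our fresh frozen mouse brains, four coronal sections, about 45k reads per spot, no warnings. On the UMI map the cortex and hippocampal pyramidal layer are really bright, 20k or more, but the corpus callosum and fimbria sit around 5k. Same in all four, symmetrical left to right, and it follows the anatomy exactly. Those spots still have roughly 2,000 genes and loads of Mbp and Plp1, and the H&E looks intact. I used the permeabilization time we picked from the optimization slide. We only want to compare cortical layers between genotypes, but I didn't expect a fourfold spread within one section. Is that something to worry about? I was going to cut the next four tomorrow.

No, that's what a good mouse brain section looks like, so go ahead and cut the next four tomorrow. Cortex and the pyramidal layer are full of large, RNA-rich neuronal cell bodies, whereas the corpus callosum and fimbria are mostly myelinated axons and glia, which yield much less RNA. A fourfold difference is ordinary.

The symmetry, the agreement across sections and the 2,000 genes with strong Mbp and Plp1 all say you're capturing healthy white matter. Keep the same thickness and permeabilization time, since 20k UMIs in cortex is plenty and a change now would only introduce a batch difference.

For the genotype comparison, a few things are worth doing at the cryostat:

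- Put both genotypes on each slide if you can, so that slide effects can't masquerade as genotype effects.
- Match the anterior to posterior level, because layer thickness and expression vary between cortical areas. Having today's H&Es beside you makes it easy to match the hippocampal shape.
- Favour more animals over repeat sections, since the mouse is your replicate. Three per genotype is a working minimum, and four or more is better.

When you get to the analysis, the spread needs only a little care:

- Keep UMI filters permissive and plot the discarded spots on the tissue. Layer 1 has few cell bodies, so a cutoff based on the bright layers could remove it.
- Assign layers using the histology together with markers such as Cux2 for layers 2/3, Rorb for layer 4, Bcl11b for layer 5 and Foxp2 for layer 6. Treat the white matter border consistently, because stray callosal spots can look like a genotype difference in myelin genes.
- Sum raw counts by layer and mouse, then compare genotypes within each layer using edgeR or DESeq2, with slide as a covariate if the design allows. That way the low white matter counts never enter your comparison.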